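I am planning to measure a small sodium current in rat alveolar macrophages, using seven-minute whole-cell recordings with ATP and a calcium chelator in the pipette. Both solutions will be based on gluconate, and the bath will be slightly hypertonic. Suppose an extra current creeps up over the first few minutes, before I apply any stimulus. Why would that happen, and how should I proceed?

Mouse and human neutrophils develop an anion current after break-in, even in slightly hypertonic baths. It depends largely on LRRC8A, and the channel admits gluconate about one-sixth as readily as chloride. The trigger may be dialysis itself or modest swelling. Your macrophages could behave similarly, so test them.

1. Set pipette ionic strength to 154 mM. Exchange permeant cations for NMDG without altering osmolarity or ionic strength.
2. Silence proton channels with 100 µM free zinc, accounting for what gluconate binds.
3. Run your voltage protocol on several cells from break-in to seven minutes. A rising current demonstrates contamination but leaves its origin open.
4. If the rise is trivial beside your expected sodium signal, proceed without a blocker.
5. Otherwise, compare vehicle with 100 µM NPPB, which inhibits the neutrophil current in chloride and is used in gluconate on the strength of experience alone.

Keep NPPB if it removes the rise and preserves your sodium current. If it does not, give up the pipette chelator and use amphotericin perforated patch.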